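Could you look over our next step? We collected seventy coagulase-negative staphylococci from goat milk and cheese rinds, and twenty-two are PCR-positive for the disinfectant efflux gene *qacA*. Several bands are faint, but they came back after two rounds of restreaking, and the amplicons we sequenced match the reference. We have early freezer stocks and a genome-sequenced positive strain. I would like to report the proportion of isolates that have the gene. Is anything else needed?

Yes, measure gene abundance first, because your count could be much too high. Template a thousandfold or more below carrier levels can give correctly sequenced bands, even after five single-colony passages.

Extract DNA from early purified cultures. Run replicate qPCRs for *qacA* and *tuf* with equal inputs, including your carrier, a noncarrier and an extraction blank. Check melting curves, and obtain each assay's E = 10^(−1/slope) from Cq against log10 template. Then calculate R = E_qacA^ΔCq_qacA / E_tuf^ΔCq_tuf, taking each ΔCq as carrier minus isolate.

Count isolates near 1 as supported carriers, allowing for plasmid copy number. List those around 0.001 or lower separately as trace signals of undetermined origin. For anything between, test several colonies for mixture or gene loss. Follow the levels over about five passages to check stability.

These cutoffs are not validated, so sequence representative and doubtful genomes. Look for *qacA* with recognizable flanks at roughly chromosomal depth or higher, and search the raw reads as well. Base your proportion on the carriers that remain.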